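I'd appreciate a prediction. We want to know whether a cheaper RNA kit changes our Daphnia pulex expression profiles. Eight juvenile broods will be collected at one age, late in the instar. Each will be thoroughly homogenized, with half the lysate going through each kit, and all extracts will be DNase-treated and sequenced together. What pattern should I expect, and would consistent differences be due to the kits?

Unequal DNA carryover is the familiar concern, but you are treating every extract with DNase. Late-instar sampling raises another thought, since animals of matching age can differ in readiness to molt. When treatments receive different broods, one may get more of the laggards, and premolt genes such as kkv and nvd1 then look falsely repressed.

For that to happen, the two sides must contain different animals. Yours share each homogenate, so molt phase is identical within every pair.

Expect the halves of each brood to sit together if the kits perform alike, even where broods lie far apart. Keep all eight pairs, run the usual paired analysis with brood and kit as terms, and attribute consistent differences within pairs to the kits.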